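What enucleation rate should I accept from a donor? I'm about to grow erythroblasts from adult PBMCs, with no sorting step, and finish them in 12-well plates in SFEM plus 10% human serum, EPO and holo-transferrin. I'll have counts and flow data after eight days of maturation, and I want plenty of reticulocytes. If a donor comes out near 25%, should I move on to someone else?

Keep the donor for now. About a quarter is what SFEM gives on day 8, even with serum, so replacing donors could waste good cells. In human plasma-like medium (HPLM), expect more cells, with over half of them enucleated.

Divide one batch between SFEM and HPLM, keeping supplements, density and feeding identical. On day 8, multiply each cell count by its CD235a-positive, DRAQ5-negative fraction. Omit extruded nuclei under 7 µm from counts, and check cytospins.

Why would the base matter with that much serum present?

Nobody has identified the responsible components. HPLM's plasma-like levels of salts and nutrients might explain it. Enucleation is still climbing on day 8, so it is also unclear whether HPLM raises the ceiling or just speeds things up. Either way, you get more at your harvest.

For routine use, give HPLM 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, refreshing on days 3 and 6. Investigate cells and supplements if both bases do badly. If HPLM wins, confirm with other donors and switch.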